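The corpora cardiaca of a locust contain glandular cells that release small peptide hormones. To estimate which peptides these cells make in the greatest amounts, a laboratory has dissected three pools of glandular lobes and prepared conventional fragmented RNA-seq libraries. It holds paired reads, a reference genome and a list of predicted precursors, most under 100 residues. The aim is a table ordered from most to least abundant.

Sequencing samples fragments from coding and untranslated regions alike. For coding length C at depth c, and UTR length U at depth u, whole-transcript TPM is roughly proportional to (Cc + Uu)/(C + U).

If coverage is even, this reduces to c. If a long 3′ UTR is covered much more deeply, Uu dominates, and a scarcely produced peptide can score highly despite length normalisation. Only the coding region specifies peptide, so estimate c directly.

Make spliced genome alignments, verify start and stop codons, and calculate c = aligned bases inside the coding region / C. Count overlapping mates once, apportion multimappers, and pool inseparable paralogues. Scaling each library gives 1,000,000 × c / Σc, summed over all coding genes. Order the table by the mean of the three libraries.

Because averages hide position, inspect coverage for top genes and those that change rank sharply. Require reads over the mature peptide, and favour c where UTR reads cause disagreement.

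How often this imbalance occurs is unknown, and the derivation ignores translation and peptide turnover. Mass spectrometry of released peptides provides a check.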